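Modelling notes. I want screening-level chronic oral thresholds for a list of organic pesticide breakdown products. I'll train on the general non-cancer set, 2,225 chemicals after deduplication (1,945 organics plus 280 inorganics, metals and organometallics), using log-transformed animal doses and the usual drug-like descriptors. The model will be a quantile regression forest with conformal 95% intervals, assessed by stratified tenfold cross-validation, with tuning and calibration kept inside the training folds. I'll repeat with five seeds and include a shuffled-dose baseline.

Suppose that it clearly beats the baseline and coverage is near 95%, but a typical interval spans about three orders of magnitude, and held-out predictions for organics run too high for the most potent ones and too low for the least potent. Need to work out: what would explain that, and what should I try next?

Drug-like descriptors were developed for discrete organic molecules, and they work best when similar structures produce similar values of a consistently measured endpoint. Pesticide breakdown products largely meet the chemical requirement, but metals and salts often do not, so the 280 such entries could add noise. They make up only about 13% of the set, however, and trees can usually separate them early by their unusual descriptors. To explain the pattern, they would have to share leaves with organics extensively. Removing them will probably change little.

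The endpoint is a poorer fit. General non-cancer doses combine different species, target organs, study durations and dose spacings, and extreme potency often depends on specific mechanisms that bulk descriptors barely capture. A forest averages over neighbours, so when structure explains only part of the variation, its predictions shrink towards the centre. Chemicals selected for extreme observed values also carry extreme measurement errors. A residual standard deviation of roughly 0.75 log units is enough to give a 95% interval spanning three orders of magnitude.

The likeliest explanation is thus ordinary regression towards the mean in a model with real but limited information, and the wide intervals report that uncertainty honestly. The next step is to add mechanistic features, such as cholinesterase-inhibitor and electrophile alerts, bioactivity data and persistence, and to harmonise endpoints where possible. An organics-only refit on the same folds is a cheap check. Coverage should also be examined by chemical class, since 95% overall does not guarantee 95% for the most potent compounds. For screening, use the lower interval bound, and apply read-across to products that retain the parent's toxic group.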